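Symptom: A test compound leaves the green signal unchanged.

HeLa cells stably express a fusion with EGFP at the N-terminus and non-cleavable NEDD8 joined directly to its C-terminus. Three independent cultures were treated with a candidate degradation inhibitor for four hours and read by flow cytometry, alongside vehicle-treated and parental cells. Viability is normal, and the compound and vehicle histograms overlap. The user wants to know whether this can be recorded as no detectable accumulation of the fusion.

Diagnosis: A flat fluorescence response is misleading when non-cleavable NEDD8 sits immediately ahead of GFP in a protein expressed in mammalian cells. That arrangement is nearly dark, so protein can build up with little change in signal, and it needs a spacer before flow cytometry is useful. In this construct, however, NEDD8 follows EGFP. The loss of fluorescence has not been seen in that orientation, and the ordinary reading of the histograms applies.

Action: Keep the construct and analyze the data in hand. Gate on live single cells, using the same gates throughout, and make sure that the signal is on scale. Subtract the mean fluorescence of the parental cells from each sample mean. For each culture, divide the corrected value with compound by the corrected value with vehicle, then report the average ratio and its confidence interval.

If the ratio is close to one, record no detectable accumulation at this dose after four hours. The interval shows how large an effect could have gone unnoticed. There is no reason to reclone the junction.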